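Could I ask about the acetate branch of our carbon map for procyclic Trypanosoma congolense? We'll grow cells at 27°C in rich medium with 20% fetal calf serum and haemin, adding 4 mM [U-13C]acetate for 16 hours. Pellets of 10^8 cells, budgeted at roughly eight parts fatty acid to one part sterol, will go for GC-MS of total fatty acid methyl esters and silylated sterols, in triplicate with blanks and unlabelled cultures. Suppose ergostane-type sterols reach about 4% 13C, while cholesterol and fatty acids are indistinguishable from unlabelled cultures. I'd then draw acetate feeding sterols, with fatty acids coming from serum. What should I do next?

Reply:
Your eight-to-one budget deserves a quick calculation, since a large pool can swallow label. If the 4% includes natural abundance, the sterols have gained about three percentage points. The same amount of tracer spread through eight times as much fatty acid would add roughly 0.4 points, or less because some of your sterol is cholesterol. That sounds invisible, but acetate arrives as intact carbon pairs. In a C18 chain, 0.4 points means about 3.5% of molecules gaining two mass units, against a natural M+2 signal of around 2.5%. Is that the signal you can count on, though? It assumes that all the sterol is labelled ergostane, and that you resolve each chain's molecular ions precisely. If imported cholesterol makes up more than half the sterol, equal incorporation adds under 0.2 points to the fatty acids. Your plan gives no detection limit, and in an averaged enrichment that rise could sit within the scatter of unlabelled triplicates. Nor does a larger pool have to receive more acetate, since serum can fill most of it. A flat result could therefore hide a branch as large as the one into sterols.

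I would draw the sterol arrow, mark fatty acid labelling as below detection, and repeat the 16-hour incubation in the same medium with [1-14C]acetate. It has negligible natural background, and scavenged lipid does not reduce the total counts incorporated. Transesterify the lipids, separate methyl esters from sterols by TLC, and convert each band's counts to nmol of acetate per 10^8 cells. Decide on the fatty acid arrow from that comparison, because omitting it now risks erasing a major route.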